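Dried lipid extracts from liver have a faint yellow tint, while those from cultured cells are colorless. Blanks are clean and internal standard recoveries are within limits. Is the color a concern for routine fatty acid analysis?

No, a faint yellow tint is normal for liver extracts. Liver contains retinoids, bile pigments and other colored compounds that extract with the lipids, while cultured cells contain little of these and usually yield much less material. With clean blanks and acceptable recoveries, you can proceed without extra cleanup.

If the extracts have to wait, redissolve them in solvent with about 0.01% BHT and store them under nitrogen at minus 80 °C, since polyunsaturated fatty acids oxidize readily in dry films.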